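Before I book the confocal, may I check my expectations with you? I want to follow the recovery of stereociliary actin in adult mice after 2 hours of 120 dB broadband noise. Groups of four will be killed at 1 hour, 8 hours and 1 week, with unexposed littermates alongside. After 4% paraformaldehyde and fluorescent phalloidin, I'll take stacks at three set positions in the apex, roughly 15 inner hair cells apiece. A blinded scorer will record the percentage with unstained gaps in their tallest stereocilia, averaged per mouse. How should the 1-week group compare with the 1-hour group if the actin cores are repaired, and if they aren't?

If the cores are repaired, the percentage of cells with gaps should be raised at 1 hour and clearly lower at 1 week, approaching that of the unexposed littermates. If they aren't, it should stay about as high as at 1 hour, or rise. Actin in the shaft of an adult stereocilium turns over very slowly, so routine replacement shouldn't erase a gap within a week.

What gives me pause is that you're scoring survivors. Could the percentage fall simply because damaged cells died or shed their damaged stereocilia? Suppose, for illustration, that it went from 30% to 10%. For death alone to do that, a little over a fifth of the inner hair cells would have to disappear, or about ten for every 45 originally present. Your exposure is severe, but noise mainly kills outer hair cells, particularly towards the base, and apical inner hair cells are among the most resistant. Loss on that scale is unlikely where you're looking, and it would leave obvious holes and scars in a single orderly row.

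Shedding is subtler, since losing one stereocilium could turn a positive cell negative. However, it would have to remove most of the gapped stereocilia while leaving their bundles looking tidy. Adult cochlear hair cells don't regrow lost stereocilia, so I would expect vacancies or stumps in the tallest row to remain at a week. Phalloidin shows those too, and your scorer can note them in the same stacks.

So I would book the confocal and keep your expectation. A fall towards control levels at 1 week, in bundles that are still complete, indicates repair, while a percentage that stays high indicates little or none. The 8-hour group will tell you how early any recovery begins.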